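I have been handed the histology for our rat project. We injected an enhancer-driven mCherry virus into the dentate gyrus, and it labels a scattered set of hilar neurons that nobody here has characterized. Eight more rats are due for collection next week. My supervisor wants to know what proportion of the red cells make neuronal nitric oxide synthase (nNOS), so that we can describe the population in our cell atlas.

Most people would perfuse with 4% paraformaldehyde and, if staining looked weak, trim the post-fix. But the tissue would still have met 4%, which in mouse hippocampus can conceal something like half the nNOS-positive somata. I could end up describing an nNOS-negative subtype that my fixative created.

I need a lower concentration too, so I'll use 1% in 0.1 M phosphate buffer at pH 7.4. I can't assume the gain or timing carries over to rats. After deep anesthesia and decapitation, I'll immerse small blocks at 4°C for one, two or four hours, putting tissue from the other side into 4%. I'll wash promptly, embed in agarose, cut at 50 µm and stain everything together. The shortest 1% treatment that keeps mCherry and cell shape intact throughout becomes my protocol.

Each rat's score will be 100 × red somata containing nNOS / all red somata, judged in thin confocal planes. Pyramidal staining may well be real, so I won't treat it as background. The atlas should give the fixation and say "at least," because some cells may stain only in their processes.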